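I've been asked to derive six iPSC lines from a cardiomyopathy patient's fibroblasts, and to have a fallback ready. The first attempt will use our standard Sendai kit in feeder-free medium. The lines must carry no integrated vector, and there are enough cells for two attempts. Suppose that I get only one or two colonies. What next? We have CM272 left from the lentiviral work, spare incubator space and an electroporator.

My first thought is to repeat the run with CM272 and more plates. But that carries an aid over from a vector that sits in the genome to one that must constantly remake itself. If an aid also mobilises the cell against viruses, the second kind may be cleared. Making the factors more effective is worthless once their source has gone.

Does that apply? Sendai has to replicate its RNA, and CM272 induces interferon response genes in fibroblasts. It triples lentiviral yields, roughly, without raising transgene expression, yet after Sendai transduction it can abolish colonies. The evidence is sparse and interferon is only the probable cause, but I could go from two colonies to none with the last of the cells. More plates would probably just be more empty plates. Treating first and washing out is untested, and the antiviral genes would already be on.

So CM272 and Sendai stay apart. Lentivirus is excluded by the integration rule, which leaves episomal plasmids as my fallback, with the drug given after transfection. I'll titrate on a small aliquot, starting at 200 nM for 48 hours, looking for less H3K9me2 relative to total H3 and unimpaired growth. I'll include vehicle wells and count around day 30. If the group insists on Sendai again, I'll run it without CM272 and size it from the first attempt's yield.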